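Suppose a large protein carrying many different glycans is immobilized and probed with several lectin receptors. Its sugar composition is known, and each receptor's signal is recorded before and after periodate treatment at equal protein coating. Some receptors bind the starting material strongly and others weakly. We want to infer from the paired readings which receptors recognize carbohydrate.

Below saturation, signal roughly tracks the number of intact, reachable ligands. For one receptor, let E count exposed sites and H hidden ones. Native signal is then kE, where k is a response factor.

Periodate cleaves vicinal diols, sparing residues such as 3-substituted galactose. Let s be the fraction of exposed sites surviving, and u the fraction of hidden sites that both survive and become reachable. Treated signal is k(sE + uH), giving:

Change = k[uH − (1 − s)E].

Using oxidized protein as a blank assumes that neither kind of site contributes afterward. Otherwise, binding rises whenever uH exceeds (1 − s)E, even though every site is carbohydrate.

Therefore, judge E and H for each receptor. Strong recognition of terminal sugars implies large E and predicts loss. Weak recognition despite abundant sugar suggests large H and permits gain, the expected outcome for macrophage galactose lectin on galactose-rich hemocyanins. PNGase F need not change that lectin's signal, because some glycans escape digestion.

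The exposure term is hypothetical. Titrate periodate against a mock, reduce aldehydes, and verify that competing sugar suppresses any gain.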